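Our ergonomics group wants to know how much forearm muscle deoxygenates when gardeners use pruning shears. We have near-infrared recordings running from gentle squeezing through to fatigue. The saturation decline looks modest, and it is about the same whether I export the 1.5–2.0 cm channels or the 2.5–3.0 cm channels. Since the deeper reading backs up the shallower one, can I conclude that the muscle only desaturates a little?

No, because both readings may include fat, whose saturation changes less during work. The distance-slope calculation suppresses thin skin absorbers, yet leaves this mixing in place, even in slim arms. Measure each gardener's fat thickness where the sensor sat, then regress the decline on thickness for each channel pair. Smaller declines under thicker fat suggest attenuation, though sex or fitness could also contribute. Also subtract short-pair total hemoglobin from long-pair total hemoglobin, since an excess at depth suggests layers. Support comes from limited thigh data, so let your forearm plots guide you.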